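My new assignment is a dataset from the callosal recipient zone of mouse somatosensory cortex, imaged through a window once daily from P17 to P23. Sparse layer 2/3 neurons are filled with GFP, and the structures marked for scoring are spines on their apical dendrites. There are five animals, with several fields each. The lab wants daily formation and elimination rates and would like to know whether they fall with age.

I first need to know whether position identifies a structure from one day to the next. That fails for developing presynaptic puncta, which move along axons, split and merge within minutes, so that one relocation is counted as a loss and a gain. With those, I would use daily stacks only for net density and follow individuals in fast movies.

Here I am scoring spines. They change shape, but each stays rooted at its place on a dendrite that I can see. Ordinary daily matching is appropriate, and I will proceed with it.

1. I will find each field by its vessel pattern and align the same dendritic segments using their branch points.
2. I will discard sessions in which bone regrowth or dim fluorescence could hide thin spines.
3. I will fix the criteria for a spine in advance, keep filopodia in a separate category, and score through the 3D stacks with ages concealed. Protrusions pointing mainly along the optical axis will be left out because they are poorly resolved.
4. For each pair of consecutive days, I will match spines by where they join the shaft and label them retained, gained or lost.
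5. I will calculate formation as 100 × gained/spines present on the earlier day, and elimination as 100 × lost/spines present on the earlier day. I will also record spines per micrometer of dendrite.
6. I will plot each field against age, then test the trend with a model that accounts for repeated measurements and fields sharing a mouse.
7. I will ask a colleague to rescore a subset independently to check our agreement.

A spine that appears and vanishes between sessions will go unseen, so I will state the 24-hour interval alongside the rates.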